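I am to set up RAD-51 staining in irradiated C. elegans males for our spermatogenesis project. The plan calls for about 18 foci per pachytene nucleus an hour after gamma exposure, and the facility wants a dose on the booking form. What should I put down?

Dividing by the standard 2.3 breaks per Gy could leave me well short. In wild-type hermaphrodites, mid-pachytene nuclei gain only about 0.7 foci per Gy an hour after 10 to 30 Gy. That figure varies among labs and may not hold in males, so I need my own. I'll start with 0, 10 and 30 Gy, stain the males together and count about six gonads per dose. Higher doses erode the foci's preference for chromosome arms in hermaphrodites, so 30 Gy is my provisional ceiling. I'll book the series and take the working dose from its curve.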